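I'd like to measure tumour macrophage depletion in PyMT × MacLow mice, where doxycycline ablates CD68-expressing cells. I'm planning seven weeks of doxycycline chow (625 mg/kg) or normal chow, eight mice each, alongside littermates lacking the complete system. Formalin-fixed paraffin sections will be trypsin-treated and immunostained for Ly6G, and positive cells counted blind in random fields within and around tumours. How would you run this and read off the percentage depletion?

The antibody is the first thing I'd change. Ly6G marks neutrophils and granulocytic suppressor cells, so those counts could stay flat, or even rise as macrophages die, despite successful depletion. F4/80 is the usual macrophage stain and works on trypsin-treated paraffin sections.

Would it matter that you ablate through CD68 but count F4/80? The two would have to mark substantially different cells, and in mouse mammary tumours they overlap extensively, so I'm comfortable with that pairing.

Your chow groups and littermates are suitable, with doxycycline-fed littermates showing any effect of the drug itself. I'd count roughly ten random fields per region, blind, avoiding necrosis and keeping the tumour interior and margin separate. Convert these to cells per square millimetre and average within each mouse, so that n is eight.

So stain for F4/80 instead of Ly6G, and calculate percentage depletion for each region as 100 × (1 − mean density in doxycycline-fed MacLow mice ÷ mean density in normal-chow MacLow mice), checking that littermates show no comparable fall.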